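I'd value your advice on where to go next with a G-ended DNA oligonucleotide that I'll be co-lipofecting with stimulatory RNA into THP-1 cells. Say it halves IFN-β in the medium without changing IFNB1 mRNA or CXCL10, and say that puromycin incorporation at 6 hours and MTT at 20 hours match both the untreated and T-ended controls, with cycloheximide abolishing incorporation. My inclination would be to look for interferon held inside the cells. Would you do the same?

Yes, I would. Missing protein with intact mRNA can signal a global translational shutdown in these cells, and CXCL10 can stay normal throughout, even as viability drops. But in your scenario translation and viability have been measured directly and both are normal, with a working positive control. Your case for healthy cells doesn't rest on CXCL10.

Go ahead and compare IFN-β in lysates and medium. If it isn't being retained, test protein stability and ELISA interference, and then consider translation of the interferon message specifically.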